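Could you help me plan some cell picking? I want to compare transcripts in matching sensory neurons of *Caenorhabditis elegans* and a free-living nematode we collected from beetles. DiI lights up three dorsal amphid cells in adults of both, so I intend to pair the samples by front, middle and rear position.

Establish the pairings in intact animals first, because homologs can gain or lose dye uptake while the row looks unchanged. In *Pristionchus pacificus*, the apparent ASK, ADL, ASI row is most likely ADF, ASK, ADL. Such a shift would make differences between cell types look like species differences.

In your isolate, seek ADL's axon, which bypasses the amphid commissure and forks on entering the nerve ring laterally. Assign neighboring cells from that anchor, checking their endings and any validated markers. Pair samples by those provisional identities, and keep unresolved cells labeled by position only.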